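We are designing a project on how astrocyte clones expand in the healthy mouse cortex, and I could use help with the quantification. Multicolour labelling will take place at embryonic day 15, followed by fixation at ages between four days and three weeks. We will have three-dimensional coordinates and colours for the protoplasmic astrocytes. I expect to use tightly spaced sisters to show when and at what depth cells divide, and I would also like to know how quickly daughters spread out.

Tightly spaced sister astrocytes, known as doublets, remain common after proliferation has dropped. Expect them to include about a fifth of your labelled cells at postnatal days 4, 7 and 21 (P4, P7 and P21), although clones grow little after P7. They also appear at all depths, while recently divided pairs are mostly superficial. Reading them as fresh divisions would give you too much late proliferation and lose the upper-layer bias.

1. Measure proliferation directly, which is the essential change. Inject EdU 24 or 48 hours before fixation, or stain for Ki67. Calculate the positive share of labelled astrocytes per mouse at each age and depth, comparing like intervals. Do not use the absence of Ki67 to infer when a cell last divided.
2. Assign sisters by colour and distance. It is reasonable to require a combination seen in fewer than 2% of labelled astrocytes and a gap under 600 µm.
3. Classify sisters as doublets when they are closer than the mean nuclear size, roughly 6 µm. Publish that threshold and keep P21 in the series. Express the result as cells in doublets divided by all labelled protoplasmic astrocytes.
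4. For spreading, fix animals at both P4 and P7, with groups injected 24 and 48 hours earlier. Compare three-dimensional distances between EdU-positive sisters across the two intervals. On average, new sisters move apart at both ages, but less at P7.

Be cautious when explaining the persistent doublets. Some later pairs probably stall side by side, but lasting stalling has not been demonstrated. A fixed share of divisions might instead leave nuclei that never part, so some doublets could be binucleate cells. Finding EdU in both nuclei does not settle this.

The design is the same in either case. Take the timing and depth of proliferation from EdU or Ki67, and report doublets independently as the spatial arrangement of clones.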